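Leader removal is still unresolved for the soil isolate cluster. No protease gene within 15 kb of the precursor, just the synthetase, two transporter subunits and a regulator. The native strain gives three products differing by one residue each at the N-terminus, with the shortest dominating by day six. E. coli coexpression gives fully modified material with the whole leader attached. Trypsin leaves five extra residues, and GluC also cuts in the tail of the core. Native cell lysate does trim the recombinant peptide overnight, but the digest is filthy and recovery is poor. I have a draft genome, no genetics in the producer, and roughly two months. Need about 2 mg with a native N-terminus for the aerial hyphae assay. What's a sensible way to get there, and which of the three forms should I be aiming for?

Aim for the shortest form, and engineer a trypsin site directly before its first residue. The ladder suggests aminopeptidase trimming toward that product, and your core evidently survives trypsin.

1. In weeks one and two, confirm the native start by MS/MS and make both Lys and Arg substitutions at the preceding position. Clone equivalents for the longer forms too, since abundance doesn't prove activity.
2. In week three, check modification and cleavage at small scale, starting with 1:50 trypsin by weight at pH 8 and 37 °C. An adjacent ring can slow cutting, so try 1:10 overnight if needed.
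3. In weeks four to six, purify 20 to 30 mg of precursor to cover leader mass and losses, digest, and purify by HPLC. Check any precipitate, as the freed core may be poorly soluble.
4. Confirm identity by MS/MS and coelution with native product.

If cleavage fails, treat your existing tryptic product with commercial aminopeptidase, following it by MALDI to catch the right length. Run a few liters of day-six producer culture as a backup and assay control.

The native protease may be an AplP-like M1 aminopeptidase encoded elsewhere. Search your draft genome, but express candidates only if both digests fail.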